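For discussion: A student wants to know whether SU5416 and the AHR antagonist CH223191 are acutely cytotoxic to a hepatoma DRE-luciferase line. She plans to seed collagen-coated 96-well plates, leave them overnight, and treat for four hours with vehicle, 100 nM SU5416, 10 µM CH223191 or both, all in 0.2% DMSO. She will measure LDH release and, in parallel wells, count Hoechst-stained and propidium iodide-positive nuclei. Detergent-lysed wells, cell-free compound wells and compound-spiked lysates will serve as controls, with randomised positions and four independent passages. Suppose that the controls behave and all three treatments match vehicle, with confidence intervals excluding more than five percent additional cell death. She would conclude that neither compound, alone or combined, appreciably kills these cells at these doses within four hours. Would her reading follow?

Four hours is the first number we should set against the biology. Direct membrane damage releases LDH and admits propidium iodide within minutes, whereas apoptosis can take many hours to reach membrane rupture. A cell committed to dying tomorrow could therefore look intact here. That would undermine a claim about lasting safety, but her conclusion concerns only killing within the four hours she observes.

Next, could a real death signal disappear or be swamped? Released LDH generally loses activity over many hours, so most should remain at collection. With roughly ten to twenty thousand cells per well, five percent means five hundred to a thousand dead cells, which is readily countable. Serum LDH could raise the background, but the detergent wells establish the available range, and her intervals show that the precision is sufficient. Dead cells might detach and escape imaging, yet that would lower the Hoechst count while leaving their LDH in the medium. Division takes roughly a day, so it is unlikely to conceal much loss.

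We should also consider the compounds themselves. Both are coloured, and they could in principle disturb optical readings or inhibit the assay enzymes. Cell-free wells test for added signal, spiked lysates test for suppressed signal, and nuclear counting provides a check that does not depend on enzyme activity. Their effects on AHR could complicate a luciferase readout, but she is not using one to measure viability. Serum binding or limited solubility might reduce free concentrations, although her claim concerns the doses added under these conditions. DMSO is matched at a modest 0.2%, and the combination is tested directly.

None of these risks survives comparison with the controls and the limits of her claim, so I would go ahead as planned. I'm quite confident that her reading follows: at these doses, there is little risk that either compound, alone or combined, causes more than about five percent additional death in this line within four hours.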